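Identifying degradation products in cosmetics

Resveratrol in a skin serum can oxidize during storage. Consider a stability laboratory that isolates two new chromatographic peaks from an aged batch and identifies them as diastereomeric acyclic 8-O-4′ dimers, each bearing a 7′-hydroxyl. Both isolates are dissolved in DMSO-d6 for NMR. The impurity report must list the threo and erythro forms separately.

Distinguish such a pair by comparing C-7′ and C-8′ in identically acquired carbon spectra. Both resonate approximately 0.5–1 ppm further downfield in threo. The conventional proton coupling test fails in DMSO-d6, where either form gives a little more than 6 Hz. ROE is equally unhelpful, and both failures extend to 7′-ethers.

Because the carbon criterion has limited validation, remeasure the alcohols in acetone-d6. There J(7′,8′) should separate, reaching about 7 Hz for threo and falling just short of 6 Hz for erythro. Without that agreement, report the identities as tentative.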